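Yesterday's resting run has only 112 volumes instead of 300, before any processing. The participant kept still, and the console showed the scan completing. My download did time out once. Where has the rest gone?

The rest is most likely still on the server, and the timeout left you with a partial copy.

1. Check the series' file count on the server. Expect 300 for Siemens mosaics, or 300 times the slice count for single-slice DICOMs.
2. If it's complete, download it into an empty folder with a resumable tool, compare counts or checksums, and reconvert. If you still get 112, check whether the converter split the series.
3. If the server copy is short too, ask the operator to resend it from the console today, since scanners purge old data.
4. If the console also has only 112, check the protocol's volume count and ask the physicist about a failed reconstruction while the raw data may still exist.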